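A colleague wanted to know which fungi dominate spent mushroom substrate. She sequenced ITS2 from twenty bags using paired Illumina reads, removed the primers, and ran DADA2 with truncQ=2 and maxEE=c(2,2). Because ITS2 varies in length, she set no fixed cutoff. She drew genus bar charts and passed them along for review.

Leaving ITS2 reads nearly whole is customary, but it penalizes taxa whose base quality crashes partway along. Their pairs fail filtering or merging, so the commonest mold could be missing from these charts. Raising maxEE would leave the tails that obstruct merging.

She should apply Trimmomatic's SLIDINGWINDOW:5:20 in paired mode to all primer-free reads before filtering, then redo DADA2, including error learning. Support for this setting is limited, so she should compare each bag's retention and genus counts between versions and confirm that long amplicons still merge.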